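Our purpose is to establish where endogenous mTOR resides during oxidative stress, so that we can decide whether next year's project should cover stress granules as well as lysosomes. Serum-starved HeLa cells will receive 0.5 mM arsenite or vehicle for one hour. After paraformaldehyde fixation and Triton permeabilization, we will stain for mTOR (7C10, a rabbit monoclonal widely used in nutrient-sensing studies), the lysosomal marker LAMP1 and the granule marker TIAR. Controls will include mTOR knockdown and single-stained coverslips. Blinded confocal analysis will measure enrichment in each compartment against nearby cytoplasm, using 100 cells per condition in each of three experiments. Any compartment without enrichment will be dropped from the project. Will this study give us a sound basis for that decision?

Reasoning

Serum starvation lowers growth factor signalling, but recruitment of mTOR to lysosomes depends mainly on amino acids and the Rag GTPases. Provided the medium contains amino acids, a lysosomal pool should remain. Arsenite at this dose reliably induces granules in HeLa cells. It also alters mTOR signalling, but that is part of the response under study, and the vehicle arm supplies the baseline.

Triton removes membrane lipids and can weaken lysosomal staining. However, prior crosslinking generally retains enough mTOR and LAMP1 for imaging, and serious extraction would be apparent in vehicle cells. This is unlikely to mislead the decision.

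Paraformaldehyde also crosslinks the dense protein and RNA network of a granule, which can restrict antibody access and lock binding partners over an epitope. Because 7C10 recognizes a single site, it reports only those mTOR molecules in which that site is exposed. Its usefulness in nutrient sensing establishes that it sees lysosomal mTOR, but mTOR held in a granule may have different partners or a different conformation. Bright TIAR staining would not settle this, since TIAR is abundant and presents a different epitope. If granules concentrated mTOR twofold but only half of it were accessible, the measured ratio to cytoplasm would be one, and the compartment would be dropped.

The controls would not expose that error. Knockdown shows that visible signal belongs to mTOR, and single stains exclude bleed-through, so both protect against false positives. Neither reveals protein that the antibody misses, and scoring 300 cells per condition would only make a biased ratio more precise.

As designed, the study can justify including a compartment, but it cannot soundly justify dropping stress granules. Masking is a credible risk rather than a certainty, yet it would be indistinguishable from true absence. Add one independent readout under the same conditions, preferably fluorescently tagged mTOR expressed from its endogenous locus, or otherwise a knockdown-validated antibody against a distant region, and drop granules only if both methods show no enrichment.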